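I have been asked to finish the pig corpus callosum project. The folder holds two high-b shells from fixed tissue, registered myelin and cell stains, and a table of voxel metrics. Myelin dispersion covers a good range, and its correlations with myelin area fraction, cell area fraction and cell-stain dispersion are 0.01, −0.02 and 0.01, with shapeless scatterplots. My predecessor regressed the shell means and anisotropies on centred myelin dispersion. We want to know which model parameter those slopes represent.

Can I use the slopes as they stand? A lone dispersion regressor misleads when dispersed voxels also have less myelin. It then picks up a small spherical mean shift and reads as extra-axonal space displacing axons. Here the correlation with myelin density is 0.01, and the other metrics are just as unrelated. There is effectively nothing to inherit, so I will keep the simple regression.

I will multiply the slopes by the dispersion range between percentiles 0.1 and 99.9, call that Δy, and resample voxels for its covariance C. Then I need some 20,000 simulated tissues, each perturbed by one parameter or one balanced fraction swap. Those supply the derivative mean μ and covariance Σ at the fitted intercept. Each candidate gets the likelihood N(aμ, a²Σ + C), integrated over increases and decreases a, and I will rescale the scores to total one.

As always, I will look at the predicted pattern and its chi-squared distance from the data. If it matches, I will report the winner.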